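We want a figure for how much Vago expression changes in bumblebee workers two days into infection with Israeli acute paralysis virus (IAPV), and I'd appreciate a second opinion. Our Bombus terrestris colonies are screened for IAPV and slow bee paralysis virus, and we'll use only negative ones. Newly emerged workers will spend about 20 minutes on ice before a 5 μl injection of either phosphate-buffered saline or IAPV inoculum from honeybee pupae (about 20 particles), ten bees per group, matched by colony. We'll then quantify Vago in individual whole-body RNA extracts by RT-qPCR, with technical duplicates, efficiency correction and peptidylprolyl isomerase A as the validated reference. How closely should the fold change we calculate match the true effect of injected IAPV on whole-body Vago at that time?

The first thing I'd weigh is whether other viruses from the honeybee pupae, such as deformed wing virus, could contribute to the response. Your dose makes that unlikely. If 20 particles is a physical count, a contaminant at 1% of the IAPV level would average 0.2 particles per bee, and only a fraction of particles are infectious. It would need to be roughly as abundant as IAPV, and keep pace with it in bumblebees, to matter much. That is improbable in an IAPV-amplified stock, and the large dilution also makes pupal material negligible.

I'd also consider whether so small a dose establishes infection in time. Sampling alone gives roughly 20 ± 4 or 5 particles per bee, and IAPV is highly infectious by injection. With replication cycles on the order of hours, two days allows substantial amplification. Measuring IAPV in the same extracts would confirm this. Chilling and wounding are shared with the saline group, and your validated reference and efficiency correction cover the main measurement biases.

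Your fold change should therefore closely track the true whole-body effect at two days, with no substantial systematic bias. Variation among bees will set the precision, perhaps roughly 1.5-fold either way with ten per group, so I'd run it as planned.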